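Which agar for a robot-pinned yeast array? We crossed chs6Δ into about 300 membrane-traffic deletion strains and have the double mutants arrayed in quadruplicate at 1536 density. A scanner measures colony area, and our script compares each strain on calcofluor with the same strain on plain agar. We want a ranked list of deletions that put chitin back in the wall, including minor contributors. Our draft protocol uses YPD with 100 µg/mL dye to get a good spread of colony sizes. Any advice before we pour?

A scanner can't tell why a colony is small. At 100 µg/mL on YPD, trafficking defects can cause inhibition with no chitin increase, contaminating your ranking. At 50 µg/mL on YPD, weak suppressors can grow normally. Use neutral-buffered synthetic complete agar at roughly 50 µg/mL instead. Chitin production is reportedly greater there, which may bring minor contributors into range.

Each liter takes 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Once it is sterilized and cooled, mix in 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, followed by Fluorescent Brightener 28. Without buffer the dye precipitates. Your dye-free reference trays need the same buffered base.

Calibrate on the robot before pouring everything, since the evidence is slim and comes from spotted cultures of one background. Pin wild type, chs6Δ, the strong positive chs6Δ apl2Δ, the weak positive chs6Δ apl6Δ, and the nonspecific control chs6Δ apl1Δ. Settle on the lowest dose that resolves the weak positive from chs6Δ without inhibiting the nonspecific control.

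Put those controls on every tray, incubate at 30°C, and scan on days two and three. Divide each strain's area on dye by its dye-free area, and flag ratios reproducibly below that of chs6Δ. Retest these as tenfold dilution spots. YPD at 50 µg/mL can help identify strong hits, but don't discard strains that respond only on synthetic agar.

Finally, quantify chitin in hits and borderline strains. Heat 35–50 mg of cells in 6% KOH for 90 minutes at 95°C, wash, and treat the pellet with chitinase for 18 hours at 37°C and pH 6.0. Read released N-acetylglucosamine at 570 nm by the borate and dimethylaminobenzaldehyde reaction, using 0–2 mM standards. Chitin in nmol/mg is mM × digest µL ÷ cell mg. Express it relative to wild type, and count only strains that exceed chs6Δ in independent experiments.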